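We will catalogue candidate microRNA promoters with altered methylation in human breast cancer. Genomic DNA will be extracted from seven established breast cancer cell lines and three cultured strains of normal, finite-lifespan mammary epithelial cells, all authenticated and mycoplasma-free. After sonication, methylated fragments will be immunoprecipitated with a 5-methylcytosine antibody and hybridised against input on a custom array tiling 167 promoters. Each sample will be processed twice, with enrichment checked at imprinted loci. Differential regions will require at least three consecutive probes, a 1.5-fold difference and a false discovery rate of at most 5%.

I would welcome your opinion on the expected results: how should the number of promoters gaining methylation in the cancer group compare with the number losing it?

Promoters gaining methylation should clearly outnumber those losing it. Many microRNA promoters lie in CpG islands that are unmethylated in normal mammary epithelium, so they have little to lose, and cancer commonly hypermethylates such islands. Cancer's widespread methylation loss falls mainly on repeats and CpG-poor regions, which this array samples sparsely, although a few normally methylated promoters may show it.

Could prolonged culture account for the gains? It probably adds some, but primary breast tumours also hypermethylate island promoters, so it would enlarge the excess without changing its direction. For a catalogue of candidates, the design is sound, and I would expect a list dominated by hypermethylation.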